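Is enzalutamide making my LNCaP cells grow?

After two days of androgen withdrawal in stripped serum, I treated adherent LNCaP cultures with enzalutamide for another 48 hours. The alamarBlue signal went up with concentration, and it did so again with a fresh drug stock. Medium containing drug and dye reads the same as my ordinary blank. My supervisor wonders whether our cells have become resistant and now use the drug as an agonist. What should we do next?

Find out whether there are any extra cells before pursuing resistance. Enzalutamide and abiraterone acetate can both lift alamarBlue above vehicle in this setting while DNA and ATP remain steady or decline a little. Brightness is the product of cell number and dye turnover per cell, and these drugs seem to boost turnover. Your blank only shows that the drug does not generate signal unaided.

Rerun the experiment with DNA or direct counting as the deciding measurement.

First, try several cell densities and incubation times to locate the linear range, beginning at 3% reagent for two hours. Linearity in untreated cultures is necessary, but it won't validate treated ones.

Second, lay out vehicle wells in complete serum and in stripped serum. The stripped wells are your reference, since withdrawal alone depresses fluorescence, DNA and ATP. Keep the drug-and-dye blanks too.

Third, at every concentration, assay sister wells for alamarBlue, DNA and ATP. Check their appearance under the microscope as well.

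Fourth, remove background and convert each readout to a fraction of the reference. Work out R = relative fluorescence / relative DNA. Then 100 × (R − 1) gives the percentage by which the dye exaggerates cell number as estimated from DNA.

Finally, repeat on separate occasions. If R keeps exceeding one and DNA has not risen, report greater reducing activity per unit DNA, with no evidence of growth stimulation. Only a rise in DNA or counts would support the idea that the drug drives proliferation. If DNA drops, confirm death with an assay designed for it.

Support for this effect with enzalutamide is limited to one cell line in one laboratory, and its cause is unsettled. Your sister wells will show whether it applies to your stock and how large it is.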